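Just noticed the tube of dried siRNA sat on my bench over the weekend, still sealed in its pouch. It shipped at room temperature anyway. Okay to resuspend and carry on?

Yes, carry on. Dried siRNA is stable for weeks at room temperature, so a weekend in a sealed pouch is fine.

1. Spin the tube briefly before opening, since the pellet can come loose in shipping.
2. Add RNase-free water or siRNA buffer, as the supplier specifies. Use 50 µL per nmol for a 20 µM stock.
3. Pipette up and down, then mix gently at room temperature for about 30 minutes. Don't worry if you can't see a pellet.
4. Store small aliquots at minus 20 °C or colder, ideally thawing each no more than five times.

Use your usual transfection concentration and controls, with no extra testing needed.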